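## EdU dose affects litter size in rats

When you birth date neurons by injecting pregnant rats with EdU, it is natural to borrow a BrdU dose of about 50 mg/kg and expect normal litters. However, litters are smaller at birth after EdU doses above 25 mg/kg, so untreated colony averages are a poor guide to yield at those doses. EdU toxicity is the likely reason. Doses of 10 or 25 mg/kg have little effect on litter size, so your usual yield estimates remain reasonable there.

Use a single injection of 25 mg/kg instead of a higher dose. It largely preserves litter size and labels distinct neuronal populations according to the day of injection.

This applies to Sprague Dawley rats assessed at birth, with 25 mg/kg given once between embryonic days 12.5 and 17.5. Whether that dose is equally well tolerated in mice, in other rat strains, on other days or with repeated injections isn't established, and neither is its effect on survival after birth. Run a pilot in those settings.

## Detecting a low dose

Start with a fresh click reaction buffer, combining 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide in that order. Mix after each addition, and confirm that the solution is transparent once the ascorbate is in. After any in situ hybridization, incubate permeabilized 50 µm floating sections for 30 minutes in the dark at room temperature. Detection is working if labeled nuclei are easy to count and their position fits the injection day, with later injections labeling more superficial cortical layers.

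EdU also remains detectable at about 10 mg/kg, though the evidence is anecdotal. Confirm that this dose gives countable labeling in your cells before committing a birth dating series to it.

## Before ordering more dams

Give your first two or three planned dams 25 mg/kg, compare live births with untreated records, and stain one pup per litter.

If the signal is weak even in regions born on the injection day, work on detection before raising the dose. If litters are small and labeling is strong, the first thing to try is 10 mg/kg alongside vehicle-injected controls, which helps separate dose from handling. Whether 10 mg/kg yields more pups than 25 mg/kg isn't established. If litters and labeling are both good, run the rest of the series at 25 mg/kg.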